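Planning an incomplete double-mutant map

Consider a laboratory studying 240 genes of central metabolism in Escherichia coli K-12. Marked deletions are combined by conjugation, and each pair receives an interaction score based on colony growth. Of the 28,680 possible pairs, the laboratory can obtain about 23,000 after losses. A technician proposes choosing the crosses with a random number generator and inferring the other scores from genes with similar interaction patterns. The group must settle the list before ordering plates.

The first quantity to calculate is the fraction of pairs that will yield scores. Similarity between two genes can be judged only from partners tested with both. Under random sampling, their number averages about Nf², where N is the gene count and f is the measured fraction. When half or more of a map is missing, this overlap may become too small to identify neighbors reliably. Complete profiles for a random panel of genes can then be a better investment.

In this example, however, f is 23,000/28,680, or 0.80. Two genes will share about 154 partners, so there is no shortage to remedy. Scattering is the preferred design from roughly 60% coverage upward, and the technician's proposal should go ahead.

The laboratory should draw its pairs at random and withhold several hundred scores from all similarity calculations, features and model fitting. Correlating these scores with their predictions tests the imputation directly. That check matters because findings on screen design vary among laboratories, and the coverage boundary is only approximate.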